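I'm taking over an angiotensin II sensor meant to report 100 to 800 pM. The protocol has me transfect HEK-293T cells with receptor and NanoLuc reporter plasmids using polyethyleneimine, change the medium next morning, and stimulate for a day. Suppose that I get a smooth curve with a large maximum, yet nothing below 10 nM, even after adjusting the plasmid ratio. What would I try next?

I'd be tempted to add gain, but every test so far would have used cells holding whatever quantity of DNA they happened to swallow. A population like that probably spans such different receptor levels and baselines that its midpoint says little about the underlying design. New ratios would leave that lottery running, and a large maximum tells me only about saturation.

With this particular sensor, the transient format can cost upwards of a hundredfold in sensitivity. That is enough to hide my target range, and I'd be blaming the circuit unfairly.

My next move would be to integrate the receptor, and preferably the reporter, using differently marked Sleeping Beauty vectors. For 600,000 cells I'd use 500 ng receptor, 2,000 ng reporter and 250 ng transposase plasmids with 12 µg polyethyleneimine for 16 hours. After about ten days of selection, I'd measure EC50 in the pool. I'd test 100 pM directly too, since even a 0.5 nM EC50 gives only about a sixth of the response range there with a Hill slope of one. I'd start on an amplifier only if both the pool and its best clones fell short.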